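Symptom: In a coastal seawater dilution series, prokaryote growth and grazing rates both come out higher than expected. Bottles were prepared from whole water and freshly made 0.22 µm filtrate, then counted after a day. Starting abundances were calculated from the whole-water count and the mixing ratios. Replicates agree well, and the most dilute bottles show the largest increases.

Likely cause: Fresh filtrate commonly retains about a tenth of the prokaryotes, mainly small cells that differ taxonomically from the rest. Omitting them creates false growth, especially at high dilution.

Remedy: Recalculate starting abundance as N × [D + (1 − D) × f], with whole-water count N, whole-water fraction D and passage fraction f. Use f = 0.12 for polyethersulfone, or 0.1 for an unknown membrane. A 10% bottle then starts at about twice its nominal abundance. These defaults are provisional, so next time divide the filtrate count by the whole-water count, and count every mixture at time zero.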